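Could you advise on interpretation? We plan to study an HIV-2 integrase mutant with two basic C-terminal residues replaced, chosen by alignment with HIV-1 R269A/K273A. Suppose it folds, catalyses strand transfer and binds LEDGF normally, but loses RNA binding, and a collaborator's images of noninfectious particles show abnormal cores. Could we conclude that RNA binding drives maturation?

Your argument depends on a borrowed mutation being selective, although none of your controls probes another use of that surface. One patch of protein can support several activities, and removing them together exaggerates whichever one you are watching. With TDP43, wholesale replacement of aromatic residues harms both droplet formation and splicing, yet a narrower change shows that splicing can largely survive without droplets.

You could similarly be crediting RNA with a host protein's contribution. In HIV-1, INI1/SMARCB1 needs the RNA-binding residues, and both R269A/K273A and K264A/K266A reduce the two interactions to a similar degree. Folding and catalysis don't report on this, and LEDGF binds elsewhere. I would suspect the overlap in HIV-2, but it needs testing.

Purify INI1 residues 183–304, since the shorter 183–265 fragment binds HIV-1 integrase poorly. Assay your wild-type and mutant domains against it and TAR RNA side by side, at about 100 mM NaCl and subsaturating concentrations, then confirm by full-length pull-down. If INI1 binding stays near wild type, your RNA interpretation gains support. If both interactions fall, conclude that the surface matters and leave the responsible partner open.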